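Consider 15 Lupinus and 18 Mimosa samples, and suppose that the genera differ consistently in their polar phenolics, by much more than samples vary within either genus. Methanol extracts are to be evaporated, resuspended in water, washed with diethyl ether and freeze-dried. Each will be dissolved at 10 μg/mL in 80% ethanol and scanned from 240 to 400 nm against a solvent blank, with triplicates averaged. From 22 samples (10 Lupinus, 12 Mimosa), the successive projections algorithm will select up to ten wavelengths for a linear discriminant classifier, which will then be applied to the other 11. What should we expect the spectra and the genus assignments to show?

Your separation depends first on the phenolics surviving preparation. Methanol extracts them, water retains the polar ones, and ether mainly removes pigments, lipids and some aglycones. Any BHT stabiliser, which absorbs near 280 nm, should leave with the ether. Polar phenolics are not volatile during freeze-drying and generally redissolve in 80% ethanol, which is transparent over your range. None of these steps should erase the difference.

The solutions are dilute, though. If phenolics make up roughly 5–30% of the extract, I would estimate peak absorbances of 0.02–0.2 in a 1 cm quartz cell. That is weak, but well above typical noise of around 0.001.

Selecting ten wavelengths from 22 samples could also fit chance differences. That matters most when real differences are comparable to within-genus scatter. Yours are much larger and spread across broad, correlated bands, so many wavelength choices should work, and the 11 untouched samples would expose serious overfitting.

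Expect modest, broad bands around 255–290 nm, probably with shoulders or bands at 320–370 nm, differing consistently between genera in shape or intensity. A few wavelengths should suffice to separate the training set and correctly assign all or nearly all of the five Lupinus and six Mimosa test samples.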